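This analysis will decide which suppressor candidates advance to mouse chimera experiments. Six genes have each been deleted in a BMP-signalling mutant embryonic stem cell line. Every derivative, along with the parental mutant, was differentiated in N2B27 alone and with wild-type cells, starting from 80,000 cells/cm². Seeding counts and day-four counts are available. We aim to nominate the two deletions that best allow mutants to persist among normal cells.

Nominations will await a repeat at lower density, since crowded wells can make susceptible lines look resistant. Elimination needs extracellular proline to suppress ATF4-dependent survival, and our original cultures may have consumed their supply.

Given mixed findings elsewhere, we will test the parental mutant at 10,000, 20,000 and 40,000 total cells/cm², supplying fresh medium with 0.2 mM proline daily. Elimination will equal one minus the ratio of mutant fold expansion in coculture to that in density-matched monoculture. Candidates will be ranked by how much they reduce it, at the density giving the strongest parental elimination with healthy monocultures.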